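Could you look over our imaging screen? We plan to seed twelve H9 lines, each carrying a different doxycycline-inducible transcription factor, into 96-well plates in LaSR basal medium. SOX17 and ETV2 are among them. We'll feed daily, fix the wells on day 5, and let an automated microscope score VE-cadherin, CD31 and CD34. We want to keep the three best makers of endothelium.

Test replating and base medium before picking winners, because your layout can hide strong factors. Replating on day 2 takes SOX17 in H9 from a few percent VE-cadherin-positive to nearly half, while plain, insulin-free DMEM/F12 roughly triples ETV2 conversion without replating.

Divide one batch of each line among LaSR basal, mTeSR and DMEM/F12, each with and without day 2 replating, and include uninduced wells. Match growth factors and prior maintenance medium. On day 5, count nuclei and score each marker separately, reading a higher percentage alone as improved purity. Then choose your three by their best conditions.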